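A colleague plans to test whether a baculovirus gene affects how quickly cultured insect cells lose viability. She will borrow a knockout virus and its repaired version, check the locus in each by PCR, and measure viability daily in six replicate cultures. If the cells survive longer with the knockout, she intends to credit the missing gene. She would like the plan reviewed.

Each viability curve arises from the entire genome of the virus added, including mutations gained during passage or fixed by plaque purification. Six cultures given one stock all inherit that background, and PCR at the locus reveals none of it.

In herpes simplex virus 1, supplied mutants and their repaired partners can differ by about a dozen protein-altering mutations outside the target. That is known for strain 17syn+ derivatives from one source. The number may not carry over to baculoviruses, but the reasoning does, so her pair deserves a check.

She should sequence both stocks that will go onto the cells and align the reads to a single reference. After confirming the knockout's boundaries, she should list unshared substitutions, indels, large deletions and foreign sequence, with their coding effects and read frequencies, and note unresolved regions. The pair matches if essentially all near-fixed variants outside the edit are shared.

I recommend running the assay, but crediting the gene only once the backgrounds match or independent, sequenced knockouts show the same delay.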